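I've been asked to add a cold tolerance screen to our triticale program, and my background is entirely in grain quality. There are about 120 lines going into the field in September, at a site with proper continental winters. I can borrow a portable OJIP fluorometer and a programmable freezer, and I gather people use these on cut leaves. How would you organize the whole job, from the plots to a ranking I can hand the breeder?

Sow three randomized replicates with hardy and tender checks, and count plants in autumn. Sample in late winter, after weeks of frost but before spring growth, since freshly hardened leaves tend to predict survival poorly. Cut four undamaged, young, fully expanded leaves per plot and bag them with a little ice.

Freeze one replicate per run. Hold at −2 °C for an hour, cool at 1.5 °C per hour to about −18 °C, hold four hours and rewarm equally slowly. Pilot the checks first, choosing the temperature that separates them best.

Thaw in darkness at 2 °C, then clip for 30 minutes at room temperature and measure, keeping timings constant.

Rank on run-adjusted RC/CSm and RC/CSo (active reaction centers), TRo/CS (trapping) and ETo/CS (electron transport), scoring freezer-killed leaves as zero. Higher means hardier. As a provisional check, all four should correlate negatively with DIo/CS (dissipation) across line means. If not, resample later. Give the breeder hardy, intermediate and tender groups, confirmed by spring survival or, after a mild winter or severe foliage damage, crown regrowth tests.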